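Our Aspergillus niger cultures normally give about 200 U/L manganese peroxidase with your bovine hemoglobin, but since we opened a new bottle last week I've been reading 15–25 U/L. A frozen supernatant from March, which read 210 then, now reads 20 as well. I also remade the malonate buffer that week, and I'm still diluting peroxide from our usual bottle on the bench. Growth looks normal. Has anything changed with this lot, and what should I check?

My best bet is the assay, because your March supernatant never met the new hemoglobin and has dropped by the same factor. I can't confirm the lot's history here, but your results don't point to it.

1. The peroxide may have decomposed on the bench. Repeat the March sample with a fresh bottle, diluted that day to give 0.1 mM in the assay. A 10 mM solution should read about 0.44 at 240 nm in a 1 cm quartz cuvette. Avoid compensating with extra, since excess inactivates the enzyme.
2. The new buffer may be wrong, and the timing fits. Remake 50 mM sodium malonate and confirm pH 4.5 with a calibrated meter.
3. Manganese may have been omitted if you normally include it in the buffer. You need 0.5 to 1 mM manganese sulfate.

To separate these in an hour, assay the March sample with old and fresh peroxide in both current and remade buffer, following Mn(III) malonate at 270 nm. Once it reads near 210, reassay your recent cultures, which are probably fine. Keep the new peroxide refrigerated and dark.

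If nothing restores it, check the wavelength, UV cuvettes and calculation, then try a known active enzyme. Only if the control recovers while new cultures stay low would I compare hemoglobin lots side by side and send us both lot numbers.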